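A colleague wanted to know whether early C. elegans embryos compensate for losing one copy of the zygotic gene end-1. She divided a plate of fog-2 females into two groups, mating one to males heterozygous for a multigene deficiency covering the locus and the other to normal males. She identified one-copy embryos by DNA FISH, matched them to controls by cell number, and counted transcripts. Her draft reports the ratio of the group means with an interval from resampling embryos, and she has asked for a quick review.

All the mothers came from one plate, and only the fathers carried the deficiency. Had carrier females produced the one-copy embryos, differences in their oocytes could have raised zygotic transcription and overstated compensation. With maternal genotype identical across groups, that cannot explain her result, and the comparison is sound as performed. She should keep her ratio R of one-copy to two-copy means, state the recovered fraction as 2R − 1, and convert the interval's limits likewise. The write-up can go ahead with the present data.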